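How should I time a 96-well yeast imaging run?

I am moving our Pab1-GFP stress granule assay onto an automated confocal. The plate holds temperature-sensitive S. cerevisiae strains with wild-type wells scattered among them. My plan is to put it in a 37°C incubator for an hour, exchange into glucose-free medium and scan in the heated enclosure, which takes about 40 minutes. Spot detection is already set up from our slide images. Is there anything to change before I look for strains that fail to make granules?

**Best answer:** The incubator step matters most. Yeast kept at 37°C for an hour can become poor at making granules on glucose removal, wild type included. Against a cool plate you would get false hits, and against the heated control wells you could miss true ones. Aim for roughly 10 minutes of preheating.

1. Raise the strains to mid-log at 25°C and prepare duplicate plates, one of which stays at 25°C throughout.
2. Start the shift by exchanging into 37°C glucose medium on a warm block, since incubator air heats a plate slowly. Allow 10 minutes.
3. Wash into warm medium lacking glucose, giving paired wells glucose instead. Do the same at 25°C for the duplicate.
4. Acquire 10 minutes later. Your 40-minute scan adds heat and runs into the period when granules can dissolve, so use small batches on separate plates and leave waiting cells at 25°C.
5. Apply fixed detection settings, blind to strain, to at least 100 cells per condition from each of three independent cultures.
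6. Take the starved percentage of cells with foci and subtract the fed percentage. Call a hit when warming reduces this value far more than in wild type, tested as an interaction between genotype and temperature.

Before using the collection, rehearse all of this on wild type with 0, 10, 20, 30 and 60 minutes of preheating. Keep only settings that roughly match the unheated response. The advice derives from one lab's rich-medium work, so this check is especially important if you image in synthetic medium. When control wells show few granules, trim the heating time or temperature instead of delaying acquisition.

Some alleles will stay active through so brief a shift. Rerun apparent negatives after an hour at 33°C, or use doxycycline-repressible versions treated for around 2.5 hours. Label them undetermined until you have shown that the protein is gone or inactive.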